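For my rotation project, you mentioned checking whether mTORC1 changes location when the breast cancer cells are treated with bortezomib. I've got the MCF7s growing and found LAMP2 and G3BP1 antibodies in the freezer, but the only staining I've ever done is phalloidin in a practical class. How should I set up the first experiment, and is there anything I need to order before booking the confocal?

Start with a small pilot staining mTOR with LAMP2 (lysosomes) on one set of coverslips and mTOR with G3BP1 (stress granules) on another. Get the controls working before booking a long confocal session.

You'll need a different mTOR antibody for each set. Cell Signaling's rabbit clone 7C10 is the usual choice for lysosomes, but it can miss mTOR in granules. For the G3BP1 set, use one that stains granules, such as Santa Cruz's rabbit sc-1549-R. If that's unavailable, screen antibodies against other mTOR epitopes on arsenite-treated cells.

Check that your freezer antibodies recognise the human proteins and are mouse, so they can pair with these. Find or order a Raptor antibody, cross-adsorbed anti-rabbit 488 and anti-mouse 568 or 647, methanol-free formaldehyde, BSA, Triton, saponin, DAPI, mountant, #1.5 coverslips, bortezomib, sodium arsenite and amino-acid-free medium.

1. Seed about 50,000 cells per coverslip in a 24-well plate, two days ahead, aiming for 60% confluence.
2. Compare DMSO with bortezomib, starting at 100 nM and 1 µM for four and eight hours.
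3. Include 0.5 mM arsenite for 45 minutes as a granule control, and get help handling it because it is toxic. For mTOR controls, remove amino acids for 50 minutes, with or without 15 minutes of refeeding.
4. Fix in 4% formaldehyde for 15 minutes in the fume hood, then wash in PBS.
5. Permeabilise the G3BP1 set with 0.1% Triton for five minutes. For LAMP2, use the gentler 0.1% saponin, keeping it in the block and antibody solutions. Block in 3% BSA for 30 minutes.
6. Add primaries overnight at 4°C, with 7C10 at about 1:200 and the others as their datasheets suggest. Leave one coverslip without primaries to show background.
7. Wash three times, add secondaries at 1:500 with DAPI for an hour in the dark, wash again and mount cells down. Never let them dry.

Book two hours with training, and use a 60x or 63x oil objective, sequential channels and identical settings across conditions. With 7C10, mTOR should look diffuse after starvation and lysosomal after refeeding. The granule antibody should overlap G3BP1 after arsenite. If both work, you can interpret the bortezomib samples, analysing each antibody separately. The patterns may differ in MCF7s or with bortezomib, and granule staining could be cross-reactivity, so follow up with mTOR knockdown. Because mTOR staining alone doesn't establish intact mTORC1, confirm any shift by staining its specific subunit, Raptor.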